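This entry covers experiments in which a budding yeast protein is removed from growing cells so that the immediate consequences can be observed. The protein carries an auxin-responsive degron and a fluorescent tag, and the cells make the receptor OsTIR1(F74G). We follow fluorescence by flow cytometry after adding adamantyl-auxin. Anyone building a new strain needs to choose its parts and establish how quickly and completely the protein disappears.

Most people first reach for the very strong TDH3 (GPD) promoter to drive the receptor. It gains nothing over the moderate ADH1 promoter, and it can both destroy more target before treatment and leave more afterwards.

1. Integrate OsTIR1(F74G) under ADH1, because this already supplies enough receptor.
2. Use mIAA7, which disturbs untreated levels little. Place it facing the cytosol or nucleoplasm so that the receptor can reach it.
3. Add 0.5 µM adamantyl-auxin and sample at 0, 15, 30, 60, 90 and 120 minutes to distinguish slow loss from a plateau.
4. Measure untagged background, B, and a tagged strain without receptor, N, because treatment alone cannot reveal earlier loss. With signal F(t), basal loss is 1 − (F(0) − B)/(N − B), and the fraction remaining is (F(t) − B)/(F(0) − B).
5. Allow for abundance. Fairly abundant proteins can fall about 90% in 30 minutes, while the top 5% may need two hours or longer.
6. If depletion disappoints, compare ADH1 with the weak RNR1 promoter before adding receptor. The penalty for excess varies and is known from few targets, so check yours.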